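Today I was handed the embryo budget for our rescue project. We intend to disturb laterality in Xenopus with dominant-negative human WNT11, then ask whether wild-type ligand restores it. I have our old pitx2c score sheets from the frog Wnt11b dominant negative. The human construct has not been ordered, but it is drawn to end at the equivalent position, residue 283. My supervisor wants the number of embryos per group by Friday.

I can't borrow the frog rates, because matching endpoints need not give matching potency. Human WNT11 ending at 283 tends to accumulate poorly and inhibit weakly, leaving little to rescue. Ending at 271 helps, although the equivalent cut hurts frog Wnt11b. Few endpoints have been examined, and no dependable conversion factor exists.

Friday's budget must therefore start with a pilot. I'll order 283, 271 and a neighbor, all without extra tails, and inject equal mRNA doses dorsally into siblings beside full-length and frog-inhibitor references. I'll choose using shared-epitope blots, normalized to loading and full length, together with the fraction lacking pitx2c. Bilateral embryos get their own column because they suggest excess signaling, including an overshot rescue.

Then I'll take the winner's absent fraction as p1 and the rescued fraction I want to detect as p2. For 80% power at two-sided 5% significance, each group needs roughly n = 7.85 × [p1(1 − p1) + p2(1 − p2)] / (p1 − p2)². I'll allow extra for deaths and clutch variation.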